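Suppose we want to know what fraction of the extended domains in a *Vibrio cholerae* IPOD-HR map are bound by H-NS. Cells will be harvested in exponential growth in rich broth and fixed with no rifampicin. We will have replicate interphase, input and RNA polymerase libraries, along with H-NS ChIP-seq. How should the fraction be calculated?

Start with what is sequenced. Input reads reflect how much of a locus is present, while interphase reads reflect that amount multiplied by its recovery during extraction. After normalisation,

s = log2(interphase coverage / input coverage)

therefore measures relative recovery.

Counting only stretches of high s assumes that every domain of interest is recovered well. That is false for at least one *V. cholerae* strain grown this way. Some long, quiet regions, AT-rich as a group, have negative s before any polymerase subtraction, and many overlap H-NS sites. Omitting them takes domains out of both the numerator and the denominator. The calculation follows from this.

1. Call sustained positive and sustained negative domains as separate sets. This matters most, since it determines what can be counted.
2. A negative score could also come from noise, sparse reads or polymerase subtraction. Plot s for each replicate with input and polymerase, taking known silenced islands first. Retain negative domains that recur, have good input coverage and carry little polymerase.
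3. To characterise the sets, compare the AT content of each with DNA outside both. Use 1,000 permutations of position, preserving domain number and lengths and avoiding the other set.
4. Recovery cannot identify a protein, so assign H-NS from ChIP-seq, applying one overlap rule throughout. If a of P positive domains and b of N retained negative domains qualify, the class fractions are a/P and b/N, and the overall fraction is (a + b)/(P + N). Enrichment-only calling supplies just a/P.
5. Binding also differs from silencing. If *hns* deletion data exist, inspect polymerase within each wild-type boundary. It rises in some domains of either sign, while the typical domain is unchanged.

We will report a/P and b/N side by side, with their counts, and derive the overall share from both.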